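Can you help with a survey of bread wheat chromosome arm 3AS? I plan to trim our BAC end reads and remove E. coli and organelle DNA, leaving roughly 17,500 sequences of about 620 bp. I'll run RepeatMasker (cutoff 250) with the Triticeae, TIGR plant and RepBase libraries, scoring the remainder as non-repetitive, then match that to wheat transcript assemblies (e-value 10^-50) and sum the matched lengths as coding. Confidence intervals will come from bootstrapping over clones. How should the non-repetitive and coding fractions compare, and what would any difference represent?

I start with about 10.9 Mb of sequence, measured against two different reference collections. RepeatMasker finds only what resembles its libraries, so uncatalogued or decayed wheat transposons will be scored as non-repetitive. Is that enough to matter? If roughly 85% of the arm is repetitive and masking misses a tenth of that, the remainder grows from 15% to about 23%, with over a third of it actually repeats.

The transcript comparison has different errors. It misses unrepresented genes and short exons that cannot reach 10^-50, while counting untranslated regions, pseudogenes and expressed, unmasked transposons. I cannot expect these to cancel the masking error, and bootstrapping clones measures only sampling variation.

I would expect roughly 20–25% to score as non-repetitive and only around 1–4% as coding, counting overlapping matches once. The gap will include introns, regulatory and other low-copy DNA, and missed exons, but a substantial part will probably be unrecognised repeats. I would therefore call it unclassified sequence. Before interpreting it as low-copy DNA, I would search the masked reads against one another, assess copy number against wheat whole-genome reads, mask the new repeat families and recalculate both fractions.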